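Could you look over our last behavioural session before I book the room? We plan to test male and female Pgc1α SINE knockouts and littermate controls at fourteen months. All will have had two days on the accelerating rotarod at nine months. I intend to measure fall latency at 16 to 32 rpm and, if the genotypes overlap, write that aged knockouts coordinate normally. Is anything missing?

Yes, you need a hard task that these animals have never encountered. Expect overlap on your current test in both sexes. With previous rod experience, this line performs like equally experienced controls at all those speeds, yet at over a year old it is impaired on an unfamiliar rod that keeps reversing. Don't count on the training being too brief or too long ago to matter.

Here is how I would use the week.

Run the fixed speeds as intended, and repeat the accelerating protocol, so that you have a familiar measure at the present age.

Then give every mouse two reversal trials. Keep the speed at 10 rpm, change direction about every 15 seconds, and record time to fall, stopping at 5 minutes. This is the most important addition, because two trials suffice to expose the deficit that both other protocols miss.

In the paper, put the nine-month training, including its trial count, next to the fixed-speed result. If knockouts drop off sooner only during reversals, write: "Previously trained knockouts showed no detectable deficit at fixed speeds but were impaired on an unfamiliar reversing rod."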